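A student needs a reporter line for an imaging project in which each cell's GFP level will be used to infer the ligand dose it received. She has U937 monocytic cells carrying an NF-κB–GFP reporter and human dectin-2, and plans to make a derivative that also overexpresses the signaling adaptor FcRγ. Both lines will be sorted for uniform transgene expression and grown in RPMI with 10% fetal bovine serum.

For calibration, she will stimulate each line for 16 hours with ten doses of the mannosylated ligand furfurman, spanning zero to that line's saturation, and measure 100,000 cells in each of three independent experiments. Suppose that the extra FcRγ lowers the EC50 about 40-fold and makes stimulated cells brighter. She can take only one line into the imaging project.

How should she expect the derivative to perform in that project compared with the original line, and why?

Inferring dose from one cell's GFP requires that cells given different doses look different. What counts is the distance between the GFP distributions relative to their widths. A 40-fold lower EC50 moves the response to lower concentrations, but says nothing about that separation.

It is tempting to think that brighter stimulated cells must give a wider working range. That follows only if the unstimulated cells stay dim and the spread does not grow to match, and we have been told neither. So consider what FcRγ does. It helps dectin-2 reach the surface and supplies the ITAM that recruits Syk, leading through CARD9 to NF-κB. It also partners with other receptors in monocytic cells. The partner we know has become more sensitive, however, is dectin-2, so we should ask what else in the well it can bind. It is a lectin for high-mannose structures, which also occur on human glycoproteins. Even at zero furfurman, each cell is surrounded by weak potential ligands on its own surface, on its neighbors and perhaps in the serum. A 40-fold gain in sensitivity risks turning these into a continuous stimulus.

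That would raise the baseline, and unevenly, because glycosylation and cell contacts vary even after sorting for uniform transgenes. An untreated cell could then look like a dosed one. Since reporter output is finite, the gaps between doses are unlikely to grow enough to offset the extra scatter.

She should therefore plan on the original line, expecting the derivative to be brighter but probably worse at distinguishing doses because it responds to the culture's own glycans. Her calibration can confirm the choice if she uses two experiments to assign doses to single cells in the third and compares the errors between lines.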